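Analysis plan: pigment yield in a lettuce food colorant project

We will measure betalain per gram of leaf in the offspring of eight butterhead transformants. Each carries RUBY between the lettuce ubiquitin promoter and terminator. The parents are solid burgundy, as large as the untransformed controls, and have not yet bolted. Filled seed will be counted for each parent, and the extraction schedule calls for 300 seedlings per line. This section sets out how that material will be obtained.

Pollinate every burgundy parent with wild type from its first flower, using donors sown on staggered dates. Tag crossed heads, harvest about two weeks later, and let the others self. Such plants appear largely male sterile even with vigorous growth and yellow pollen, so we will budget 0–50 selfed seeds each instead of a thousand. Crossing supplies only tens of progeny, and extractions will be scaled down accordingly. Because these estimates rest on few plants, our filled seed counts will fix the final sample sizes. Bulk seed would call for a weaker cassette.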